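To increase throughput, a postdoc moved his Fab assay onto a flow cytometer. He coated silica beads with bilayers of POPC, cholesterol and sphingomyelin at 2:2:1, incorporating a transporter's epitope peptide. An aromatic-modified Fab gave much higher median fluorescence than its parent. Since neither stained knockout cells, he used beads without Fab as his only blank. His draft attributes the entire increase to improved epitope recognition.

Build DSPE-PEG2000 into the bead bilayers, and adjust it until peptide-free beads bind no more conjugate than parent Fab. The knockout cells cannot serve as the negative control for these beads. Cells carry a glycocalyx that probably keeps aromatic groups away from lipid, whereas a naked cholesterol-rich membrane can retain them, on silica just as on a vesicle. Some of the reported gain may therefore need no epitope.

Try 0 to 5 mol%, with both Fabs at the assay concentration, and compare single-bead median fluorescence after allowing for labeling differences. Keep the lowest level that closes the gap. A likely formulation is 38.8% POPC, 38.8% cholesterol, 19.4% sphingomyelin and 3% PEG-lipid. Verify bilayer coverage with a lipid dye, since exposed silica also adsorbs protein.

Next, rerun both Fabs on PEGylated beads with intact epitope, an alanine-substituted epitope and no peptide. Claim improved targeting only if the gain is confined to the intact epitope, and check it on expressing cells. The suggested percentage rests on limited vesicle work, so beads may need a different amount.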